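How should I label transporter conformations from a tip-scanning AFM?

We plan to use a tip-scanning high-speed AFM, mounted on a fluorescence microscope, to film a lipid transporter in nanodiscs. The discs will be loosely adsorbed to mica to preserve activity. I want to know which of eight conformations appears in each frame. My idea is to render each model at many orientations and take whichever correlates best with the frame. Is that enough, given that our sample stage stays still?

Your instrument builds a frame one line at a time, just as a sample-scanning AFM does. A loosely held disc slides, rocks and turns meanwhile, so the frame combines several poses even on a stationary stage.

In simulated images of a membrane protein complex, this motion cuts the exact-state accuracy of static fitting by more than half. Most answers stay near the truth, but large errors become much more common. For your transporter, treat that as a risk.

The remedy costs over a month of cluster time plus days on GPUs, so first fit a few hundred simulated images of known state, with and without line jitter matched to your movies. Keep correlation fitting if your eight states remain distinguishable. With closely spaced states, expect confusion, and proceed as follows.

1. Simulate the transition by all-atom molecular dynamics and cluster the snapshots into states.
2. Render 36×36 images at 0.8 nm/pixel. Use tip radii of 1–3 nm, half-angles of 5–30°, tilts within ±20°, any in-plane rotation and ±3-pixel shifts.
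3. Make noisy copies by displacing each line from the initial pose. Start with Gaussian standard deviations of 0.9 nm, 2.5° tilt and 5° rotation, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise.
4. Train a vision-transformer autoencoder to classify and denoise, using 6.4 million min–max-scaled pairs for 20 epochs. Minimize 100 times the mean squared error plus classification cross-entropy.
5. Check it on held-out trajectories and real transporters in two known states.
6. Subtract stage height from your frames, then center, crop, classify and denoise them.
7. Fit the assigned cluster center to each denoised image in 5° steps, which gives a workable orientation of unmeasured accuracy.

Step 3 deserves the most care, because accuracy falls sharply when displacements far exceed the caps. Widen them to cover your discs' distortion, then take your eight labels from the network.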